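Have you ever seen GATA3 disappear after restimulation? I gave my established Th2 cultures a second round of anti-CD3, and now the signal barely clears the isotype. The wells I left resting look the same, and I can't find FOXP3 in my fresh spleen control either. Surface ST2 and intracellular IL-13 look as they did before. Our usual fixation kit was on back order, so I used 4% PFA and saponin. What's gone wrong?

The fixation swap is almost certainly responsible. PFA and saponin work for cytokines but give poor access to nuclear transcription factors. Losing FOXP3 in fresh spleen, with ST2 and IL-13 unchanged, points to the stain rather than your cultures.

Borrow or buy any FOXP3/transcription factor buffer set. Fix for 30 to 60 minutes, then stain in its permeabilisation buffer for 45 to 60 minutes. Compare both methods on fresh spleen and spare Th2 cells, and both signals should return with the kit.

If none is available, try 2% PFA followed by ice-cold 90% methanol for 30 minutes. Methanol damages PE, APC and some surface epitopes, so add those conjugates afterwards and test the panel. Keep the cultures going in IL-2 meanwhile, since already fixed samples may not be recoverable.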